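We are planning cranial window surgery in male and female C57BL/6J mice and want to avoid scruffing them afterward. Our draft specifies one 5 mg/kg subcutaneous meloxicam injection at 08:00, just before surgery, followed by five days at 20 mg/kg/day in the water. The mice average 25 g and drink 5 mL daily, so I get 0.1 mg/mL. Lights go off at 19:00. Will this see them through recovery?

Replace the meloxicam water, and agree separate cover for surgery and early recovery with your veterinarian. Carprofen is a better-supported option for the bottle, provided you confirm that it works for craniotomy.

Your injection will maintain estimated therapeutic levels only until about 14:00, five hours before most drinking begins. A gap is then likely every day, even at full intake. With a mouse half-life of about 2.3 hours, the share of meloxicam left after drinking stops is 0.5^(hours ÷ 2.3), which is under a tenth after eight hours. The target range comes from other species, so breakthrough pain is plausible rather than established.

There is also a safety problem, because five days at 20 mg/kg/day can produce gastrointestinal inflammation and severe illness, especially among females.

If your new regimen has not been validated, test both sexes, sampling plasma at lights-on and just before lights-off near the start and finish of treatment. Examine stomach and small-intestine sections even from healthy-looking animals, and include treated mice without surgery so that drug effects are not scored as pain.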